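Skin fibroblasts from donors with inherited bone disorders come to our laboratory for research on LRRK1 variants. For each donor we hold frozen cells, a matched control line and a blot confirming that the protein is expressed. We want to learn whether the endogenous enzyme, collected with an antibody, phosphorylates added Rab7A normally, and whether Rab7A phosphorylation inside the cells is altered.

1. Grow two sets of dishes per line, because the two questions call for different detergents.
2. Extract the enzyme assay set on ice in buffer containing 0.3% CHAPS with protease and phosphatase inhibitors. With 1% Triton X-100, even normal LRRK1 can look feeble despite a good pull-down. CHAPS and the costlier 1% digitonin both keep it closer to recombinant activity.
3. Immunoprecipitate and wash in the cold without Triton, so that the enzyme never meets it.
4. Add 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Divide the ratio of phospho-Ser72 to total Rab7A by the LRRK1 signal to correct for capture.
5. Before judging any variant, process control cells in each detergent beside recombinant LRRK1. The sensitivity is known only from limited work with overexpressed protein, and its size in fibroblasts needs checking.
6. Extract the second set in Triton for direct blotting. CHAPS and digitonin release around half as much total and phosphorylated Rab7A, so mixing buffers could mimic a donor difference.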